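In single-cell bioluminescent calcium imaging of cultured neurons, light is scarce, so it is tempting to let the sensor accumulate for extra days. With Orange CaMBI 110, waiting can backfire. Cells that overexpress it develop extensive fluorescent puncta.

The consequences and timing are less certain than the puncta themselves. Punctate cells give little bioluminescence with furimazine and fail to respond to stimulation. In embryonic mouse neurons given about 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 per 35 mm dish five days after plating, day 4 after transduction is usable, but aggregation is extensive by day 5.

The puncta may be oligomers linked through the sensor's two copies of dimeric CyOFP1, but this isn't proven, and they could instead be sensor collecting at degradation sites. Why punctate cells are dim and unresponsive is unknown.

In HeLa cells, puncta are already present about 18 hours after transfection with 3 µg of plasmid, so the day 4 timing belongs only to the neuron protocol. Don't assume that lower doses, other promoters or serotypes, or other Orange CaMBI variants share that timing or escape the problem. The sensor works in mouse liver, but whether it aggregates in animals isn't established.

For imaging in culture, do the following.

1. Use the indicator BRIC with its substrate diphenylterazine (100 µM for neurons, 40 µM for HeLa cells), and start there in similar cultures too. Under the same expression protocols, it shows no puncta in either cell type and gives larger responses than Orange CaMBI 110, even with punctate cells excluded. As purified protein, it gives roughly twice the maximal fold response.
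2. If you need Orange CaMBI 110 in neurons at this viral dose, book the recording for day 4 after transduction. Imaging that day with 100 µM furimazine and depolarizing with about 30 mM final potassium gives measurable responses.
3. Exclude punctate cells, even on day 4. Choose them by fluorescence before looking at responses, and report the excluded fraction.

To check the window in your own culture, count punctate and diffuse cells by fluorescence on days 3, 4 and 5. When both kinds are present, add furimazine and then potassium to a sister dish and compare their responses in the same field. Waiting for more signal remains reasonable as long as cells stay diffuse and responsive.

When an Orange CaMBI 110 culture is dim, look for puncta before giving it another day. If they are widespread, start a fresh culture with BRIC or an earlier recording day instead of waiting.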